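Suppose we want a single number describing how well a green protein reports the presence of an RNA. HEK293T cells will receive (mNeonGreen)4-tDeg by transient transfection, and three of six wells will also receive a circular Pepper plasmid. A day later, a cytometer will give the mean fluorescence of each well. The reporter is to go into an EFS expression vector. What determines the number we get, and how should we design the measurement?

A hasty calculation would credit all the green signal to Pepper, although with EFS about half as much appears without any Pepper at all.

Let B be mean fluorescence without Pepper, which includes autofluorescence and unbound reporter that has escaped the proteasome. Let S be the extra fluorescence when Pepper binds and protects the reporter. The wells with RNA read B + S, so

activation = (B + S)/B = 1 + S/B.

Contrast thus depends on S relative to B, and high total brightness is no assurance of it. In transiently transfected HEK293T cells, EFS gives a large B and about twofold activation, meaning that S roughly equals B. UbC leaves the background nearly dark and gives roughly tenfold activation.

The extra synthesis under EFS might overwhelm degradation, inflating B disproportionately. Alternatively, B might simply scale with expression while the supply of Pepper limits S. In both models, reducing expression from the EFS level raises S/B.

Build the reporter with UbC, therefore, and divide the mean of the three Pepper wells by the mean of the three reporter-only wells.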